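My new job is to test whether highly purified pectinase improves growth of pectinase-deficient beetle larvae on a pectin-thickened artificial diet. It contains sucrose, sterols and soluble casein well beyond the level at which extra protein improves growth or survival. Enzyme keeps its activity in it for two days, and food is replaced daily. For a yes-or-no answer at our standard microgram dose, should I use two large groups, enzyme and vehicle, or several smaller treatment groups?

I needn't worry about the enzyme fading, since the food is changed well within its lifetime. I do pause over a vehicle control, which removes the molecule along with its activity and can make a commonplace effect look specific. Cytometrists get caught that way when omitting an antibody hides the fact that mast cells would bind almost any antibody.

On leaves, these larvae are partly rescued by a trace of albumin or boiled enzyme, probably because most other protein is trapped inside cell walls. That route requires accessible protein to be limiting. My diet already supplies it dissolved and in excess, so a few more micrograms have no shortage to relieve.

Splitting the larvae further would only cost precision. I'll randomise cages between enzyme and vehicle, keep both groups large, and compare weight gain with cage accounted for.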